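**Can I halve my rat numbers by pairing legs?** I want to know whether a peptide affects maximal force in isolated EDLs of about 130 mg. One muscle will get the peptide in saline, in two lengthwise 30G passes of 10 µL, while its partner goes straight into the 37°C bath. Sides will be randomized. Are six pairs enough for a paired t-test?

**Best answer:** Only one member of each pair gets pierced. In any bundle of long, load-bearing strands, a nick can put a whole strand out of service, so a tiny hole may be expensive. A lengthwise needle probably does this to many of the EDL's slanting fibers. An inert peptide would look harmful, and more pairs would only make you surer of it.

Expect those two passes alone to remove roughly 30% of maximal specific force, with no detectable extra cost from the saline. Keep the pairing, but inject the partner with vehicle, matching the number, length and direction of passes and the handling time. Compare at 100–200 Hz, where the damage shows. First run a small pilot of untreated, needle-only and vehicle muscles, and calculate your number of pairs from the variability of the injected ones.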